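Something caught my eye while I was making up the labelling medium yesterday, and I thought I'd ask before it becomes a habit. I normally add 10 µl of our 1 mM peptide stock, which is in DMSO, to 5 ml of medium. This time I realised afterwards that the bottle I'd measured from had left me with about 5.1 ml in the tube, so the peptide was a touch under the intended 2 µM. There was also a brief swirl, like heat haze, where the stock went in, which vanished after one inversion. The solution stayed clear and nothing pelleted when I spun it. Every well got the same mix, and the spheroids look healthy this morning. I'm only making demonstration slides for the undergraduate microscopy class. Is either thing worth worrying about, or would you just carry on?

I'd just carry on, as neither is a problem. Putting 10 µl of 1 mM stock into 5.1 ml gives about 1.96 µM, only 2% below your target. That's comparable to ordinary pipetting error and won't be visible on a slide, and every well got the same mix anyway.

The heat haze is what DMSO normally looks like as it mixes with water. The two liquids bend light differently, so you see streaks until they blend. Precipitated peptide would leave cloudiness, specks or a pellet, and you saw none of those. Your final DMSO is about 0.2%, which spheroids generally tolerate well.

There's no need to remake or top up anything, and mixing straight after adding the stock, as you did, is the right habit to keep.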